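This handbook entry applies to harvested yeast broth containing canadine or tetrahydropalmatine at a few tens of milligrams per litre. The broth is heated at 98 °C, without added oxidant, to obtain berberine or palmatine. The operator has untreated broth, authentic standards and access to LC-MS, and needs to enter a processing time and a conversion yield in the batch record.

The natural first move is to heat until little substrate remains. Doing so can forfeit about three-quarters of the attainable product, probably because partly oxidized material converts slowly.

1. Quantify substrate (S0) and product (P0) beforehand in molar units, because product formed during culture would inflate the yield.
2. Calibrate to S0 + P0, so that late samples remain in range.
3. Reserve the block for two days. Expect to need about 36 hours, although this is not an established optimum.
4. Withdraw replicate capped tubes at 4, 12, 24, 36 and 48 hours. Keep headspace uniform so that their air supply is comparable.
5. Finish only when product (P) stops rising beyond replicate error over many hours, since closely spaced samples conceal slow growth. Until then, missing material may be recoverable.
6. Record (P − P0)/S0. Never substitute a customary value, because yields vary from roughly a third to 80%.
7. Repeat the series after changing vessel, aeration, medium or temperature, as the timing may shift. These figures do not cover enzymes, added oxidants or heat-sensitive products.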